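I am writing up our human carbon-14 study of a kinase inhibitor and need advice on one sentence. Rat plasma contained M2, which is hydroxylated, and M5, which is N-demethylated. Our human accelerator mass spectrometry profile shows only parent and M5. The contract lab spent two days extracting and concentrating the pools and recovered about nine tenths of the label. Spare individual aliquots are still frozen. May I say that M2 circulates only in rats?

You cannot say that yet. If M2 is the N-hydroxymethyl intermediate, two days of processing could have turned it into M5 without costing any radioactivity.

Your spare aliquots offer the decisive check. Choose times covering the pools, give each a single cold protein precipitation, and inject the supernatant promptly without concentrating it. Run the contract lab's extract in the same high-resolution LC-MS session. Find M2 at parent plus 15.995 Da and M5 at parent minus 14.016 Da, match their retention and fragments, and compare their ratios to parent across preparations.

Should M2 show up only in the spares, write that it circulates in humans at an undetermined level and that the M5 figure may cover both. Measuring it would take a calibrated assay that keeps it stable.

The precedent is just one compound, so also put M2 into blank plasma and see whether either preparation generates M5. If M2 withstands both storage and processing, "below the detection limit" is justified. Today, your sentence should read, "M2 was not detected in processed human extracts."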